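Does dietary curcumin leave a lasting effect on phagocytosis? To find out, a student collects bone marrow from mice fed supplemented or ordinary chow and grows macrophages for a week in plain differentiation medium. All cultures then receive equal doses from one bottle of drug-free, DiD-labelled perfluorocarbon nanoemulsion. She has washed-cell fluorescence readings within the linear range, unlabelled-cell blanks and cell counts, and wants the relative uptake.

Net fluorescence per cell is F = b × N, where b is brightness per droplet and N is droplets per cell. Hence F₁/F₂ = (b₁/b₂) × (N₁/N₂). When curcumin shares droplets with DiD, it lowers b despite their separated spectra, although it essentially spares DiR. Such designs require a comparison of matched loaded and drug-free emulsions. Here, every culture receives the same drug-free droplets, so b cancels and N₁/N₂ = F₁/F₂. She should keep DiD, subtract the blanks, divide by cell counts and report the ratio between diet groups as usual.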